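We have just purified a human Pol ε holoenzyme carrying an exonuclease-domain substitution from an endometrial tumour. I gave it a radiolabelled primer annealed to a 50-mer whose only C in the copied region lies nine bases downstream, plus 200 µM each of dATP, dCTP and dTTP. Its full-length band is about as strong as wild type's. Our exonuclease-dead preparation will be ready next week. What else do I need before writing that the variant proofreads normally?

You need a different template base, because even complete loss of proofreading could give that result. In your mix, wild type itself crosses C about as efficiently as exonuclease-dead Pol ε, mostly by putting in A.

Order three more 50-mers with a unique A, G or T at that position, and drop the complementary dNTP from each reaction. Stay at 200 µM for the other three, as physiological levels can conceal the defect. Once the dead enzyme is ready, balance all three proteins by synthesis with four dNTPs and use a several-hundredfold DNA excess.

Quench aliquots at one-minute intervals for four minutes at 37 °c. Work out 100 × full-length / (full-length + stalled), disregarding free primer. Average the values provided they stay constant while product accumulates and primer remains abundant. If they rise, cut back enzyme or time.

This behaviour is not consistent across labs, so include your present template and see for yourself where the controls diverge. Only on those templates does a match to wild type support normal proofreading, and even then it does not establish the tumour's mutation rate.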